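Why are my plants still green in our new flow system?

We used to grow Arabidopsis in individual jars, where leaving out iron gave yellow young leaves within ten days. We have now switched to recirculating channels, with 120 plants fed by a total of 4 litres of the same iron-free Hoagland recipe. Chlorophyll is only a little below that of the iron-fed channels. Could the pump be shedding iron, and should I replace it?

Best answer: Try fewer plants first. Iron-starved roots take up extra manganese and zinc, which appear to deepen yellowing. Each plant's supply is concentration × circulating volume ÷ plant number, and yours get only about 33 ml each. A new pump would not change that.

Aim for 400 ml each, meaning ten plants on 4 litres or 120 on 48 litres, with controls to match. Keep manganese and zinc at full strength. Evidence is limited, so pilot this in your channels. If leaves stay green, measure their manganese, zinc and iron before replacing hardware.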